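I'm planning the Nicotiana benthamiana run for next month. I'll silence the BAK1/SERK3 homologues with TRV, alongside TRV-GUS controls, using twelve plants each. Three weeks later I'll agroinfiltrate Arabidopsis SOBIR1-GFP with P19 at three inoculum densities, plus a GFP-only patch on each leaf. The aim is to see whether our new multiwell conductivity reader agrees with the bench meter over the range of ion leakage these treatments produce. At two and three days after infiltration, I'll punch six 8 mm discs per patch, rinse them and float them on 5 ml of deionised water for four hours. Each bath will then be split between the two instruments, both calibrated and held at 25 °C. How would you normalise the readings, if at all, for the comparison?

The comparison here is between two instruments reading the same liquid. Silencing, inoculum density and sampling day serve to spread the conductivities, and each bath supplies its own matched pair. That points towards comparing raw readings in µS/cm.

If that comparison later proved misleading, the likeliest cause would be a narrow range, with weak SOBIR1 cell death leaving every bath near background. But three densities with P19, two sampling days and GFP-only patches should give a useful spread, and BAK1 silencing should add intermediate values. Even patchy silencing would only change where a bath falls on the scale, and both instruments would still see the same ions.

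Silenced plants may be stunted or leaky, and discs will differ in thickness and wounding. Those differences would matter for a biological claim about BAK1, but they are shared within each pair. Expressing leakage as a percentage of the boiled total would actually hurt, because a reader running ten percent high would have that error cancelled by its own total. Subtracting each instrument's GFP reading would similarly hide a constant offset.

Temperature and calibration are already matched. Continued leakage cannot separate the aliquots once they are off the discs, and carbon dioxide uptake should be small beside the tissue signal. Splitting does leave only about 2.5 ml each, which is enough for a small probe but could leave a larger one partly uncovered. Baths from one plant are related, which affects the confidence intervals without calling for any rescaling.

I would not normalise. I would plot each pair's difference against its mean and report bias and limits of agreement, allowing for clustering by plant and any widening of scatter at higher conductivity. My one check beforehand would be that the bench probe reads a standard correctly at the split volume. I am confident that this answers the question over the range the plants produce.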